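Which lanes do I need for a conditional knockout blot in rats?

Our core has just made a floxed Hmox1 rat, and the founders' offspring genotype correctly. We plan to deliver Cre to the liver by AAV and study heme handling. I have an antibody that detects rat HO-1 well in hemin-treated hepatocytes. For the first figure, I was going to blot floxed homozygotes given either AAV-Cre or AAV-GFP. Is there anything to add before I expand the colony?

Add true wild-type littermates, and compare them with Cre-free homozygotes after induction before you expand anything. Your planned lanes show what Cre removes, but cannot show what the insertion has already taken away. If the GFP rats are deficient, the effect of deletion will look too small or vanish.

Most floxed alleles are fine, but the mouse Atf4 allele MGI:4360510 shows what can happen. Its loxP cassette disrupts the first splice donor, leaving homozygotes ATF4-deficient without any Cre. That rests on limited evidence from a single colony, but the same kind of damage is possible in rats, and routine PCR can miss it.

Start by asking the core for anything it knows about homozygotes, plus DNA and spare tissue. Sequence through both insertions and align them against wild-type Hmox1. Examine every nearby splice site, whether or not the exon is coding. Excising a selection marker does not guarantee an intact junction.

Next, mate heterozygotes with no Cre present. Check whether a quarter of the weanlings are homozygous, follow their survival, and look for features of HO-1 deficiency, such as anemia.

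Then do the test that matters most. Treat hepatocytes from several rats of each genotype with hemin and blot for HO-1. After subtracting background and correcting for loading, calculate retained expression as induced homozygote signal divided by induced wild-type signal. Verify the treatment separately, for example by repression of Alas1 mRNA. Check a downstream readout such as bilirubin production, and follow up doubtful splicing with RT-PCR. Empty wild-type lanes mean the assay needs work.

If homozygotes fall within the wild-type spread, look normal and lose the protein after Cre, use your design. If they retain only part, you have a hypomorph and must include wild types throughout. If they retain essentially none, you have a whole-body knockout, and your liver question needs another validated allele or liver-directed knockdown.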